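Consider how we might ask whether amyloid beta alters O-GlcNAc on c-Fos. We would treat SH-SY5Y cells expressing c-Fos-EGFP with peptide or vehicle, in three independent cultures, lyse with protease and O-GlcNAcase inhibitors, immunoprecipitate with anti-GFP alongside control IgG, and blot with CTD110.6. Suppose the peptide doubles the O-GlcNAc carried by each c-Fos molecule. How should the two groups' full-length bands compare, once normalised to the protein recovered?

CTD110.6 reports accessible O-GlcNAc on whatever runs in the band, so the first thing to consider is that your band contains EGFP as well as c-Fos. Sugar on the tag, or antibody binding to it, would be credited to c-Fos, and control IgG would not reveal this because it does not recover the fusion. A constant tag signal would compress the difference. If it made up a tenth of the vehicle signal, a true doubling would read as 1.9-fold, and it would have to make up half to bring that down to 1.5-fold. That is unlikely. EGFP is a compact, folded barrel and a poor substrate for O-GlcNAc transferase, which favours flexible, serine- and threonine-rich stretches like those in c-Fos. Nor is there a particular reason for the antibody to bind unmodified EGFP. An EGFP-only pulldown would confirm this cheaply.

The peptide could also change how much c-Fos is present, for instance by stabilising it. Your normalisation removes that effect, provided the denominator is the full-length fusion in the same immunoprecipitate, measured with anti-GFP. Including free EGFP or fragments would distort the ratio, but these resolve well from the fusion, which should run at roughly 80 to 90 kDa, also clear of the reduced antibody chains.

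Finally, CTD110.6 does not recognise every site equally, so a doubling concentrated at a poorly recognised site would be under-reported. Nothing here suggests such a redistribution, and greater occupancy of the same sites should give a roughly proportional signal.

You should therefore expect the peptide group's full-length band to give about twice the vehicle group's CTD110.6 signal per unit of recovered c-Fos-EGFP, with both blots in their linear range and little or nothing at that position in the IgG lanes. The raw bands may differ by more or less than that, but the normalised ratio should be close to two.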